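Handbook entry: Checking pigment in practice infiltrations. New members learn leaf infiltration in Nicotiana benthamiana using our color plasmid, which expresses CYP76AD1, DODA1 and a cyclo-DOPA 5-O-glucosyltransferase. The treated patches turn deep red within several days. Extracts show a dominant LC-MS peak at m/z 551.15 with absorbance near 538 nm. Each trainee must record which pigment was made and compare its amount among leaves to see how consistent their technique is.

Report the main pigment as betanin after a routine comparison with beetroot extract, and compare leaves by peak area. Extra identification work is needed when this plant receives CYP76AD1 and DODA1 alone, because a host enzyme then places the sugar and the likely product is the isomer gomphrenin I. Our plasmid supplies a 5-O-glucosyltransferase, which directs the pathway to betanin, so the ordinary procedure is sufficient.

1. Harvest patches from several leaves on the same day after infiltration, along with untreated tissue. Pigment varies with leaf and time, and the untreated sample shows the background.

2. Freeze, grind and weigh the tissue. Add 10 microliters per milligram of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid, working on ice. Cold and ascorbic acid limit degradation, while the fixed ratio makes samples comparable.

3. Spin down the debris to protect the column. Inject equal volumes onto C18 and run 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, which separates the pigment from other leaf compounds.

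4. Run beetroot extract in the same batch. It locates betanin and the usually smaller isobetanin peak under that day's conditions.

5. Display m/z 551.1 alongside the 538 nm trace, and label the peak matching beetroot's main pigment as betanin. Do not count a coeluting 389.1 signal as free betanidin, because it is probably a fragment formed by glucose loss.

6. Integrate the betanin peak at 538 nm. Dilute and rerun any extract above the detector's linear range, since saturation would hide differences between leaves.

7. Multiply each area by its dilution factor and record the mean and spread. Because extraction volume was scaled to tissue weight, these values compare betanin per unit of fresh leaf directly.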